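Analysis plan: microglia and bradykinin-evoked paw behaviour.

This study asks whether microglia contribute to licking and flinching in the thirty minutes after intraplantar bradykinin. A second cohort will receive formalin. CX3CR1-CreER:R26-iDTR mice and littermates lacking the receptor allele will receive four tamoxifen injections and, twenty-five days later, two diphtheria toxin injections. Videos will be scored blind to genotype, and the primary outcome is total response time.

**Timing.** Injection and recording will both occur on day 3, with the final toxin dose defined as day 0. Dorsal root ganglion (DRG) macrophages remain susceptible despite the interval after tamoxifen and can promote pain, so a day-1 comparison would probably confound their loss with microglial loss. By day 3 their numbers should have recovered, with spinal microglia still largely absent.

**Pilot.** Because support for this window is limited, about six mice will be sampled at each of baseline and days 2, 3 and 4. The earliest day meeting the criteria below will replace day 3 if different.

**Selectivity.** In pilot and tested animals, we will measure Iba1-positive cell density in dorsal horn and lumbar DRG, and F4/80-positive density in paw skin. Each will be divided by its control value. Attribution to microglia requires a low spinal ratio with both peripheral ratios near one. An isolated reduction in formalin phase two will not qualify, as macrophage depletion can reproduce it.

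**Interpretation.** Rotarod performance and uninflamed thresholds should match toxin-treated controls. Conclusions will acknowledge that brain microglia are also ablated and that repopulated macrophages may function abnormally.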